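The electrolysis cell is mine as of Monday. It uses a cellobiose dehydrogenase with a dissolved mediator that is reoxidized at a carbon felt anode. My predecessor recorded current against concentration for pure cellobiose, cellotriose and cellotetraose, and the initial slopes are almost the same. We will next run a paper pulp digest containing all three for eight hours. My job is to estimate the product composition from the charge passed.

Charge will tell me how much sugar has reacted in total, but electrons carry no record of their source. I am tempted to apportion them using the slopes and starting concentrations. However, those slopes describe brief encounters with one substrate, and in a prolonged mixed reaction the longer chains might be used disproportionately. There is too little evidence to assume that for our enzyme, so I need samples from the cell itself.

I will electrolyze each sugar alone and an equimolar blend, three times each, at our working potential and mediator concentration, scaling enzyme to reducing ends. Aliquots at 1, 3 and 7 hours should catch incomplete conversion, and I will go earlier if they don't. The essential measurement is a calibrated chromatogram of every sugar and acid. Their sum at each length should stay fixed unless something is cutting the chains.

Writing f for the fraction oxidized, I will see whether ln(1 − fA)/ln(1 − fB) matches the slope ratio within uncertainty. Then I will sample the real digest likewise, and use those compositions to interpret the charge.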